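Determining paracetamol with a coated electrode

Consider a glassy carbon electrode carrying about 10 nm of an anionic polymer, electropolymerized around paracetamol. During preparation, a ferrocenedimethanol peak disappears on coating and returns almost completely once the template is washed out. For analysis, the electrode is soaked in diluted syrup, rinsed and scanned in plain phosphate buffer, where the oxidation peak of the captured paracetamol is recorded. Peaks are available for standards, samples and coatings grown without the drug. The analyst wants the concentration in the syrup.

Nearly complete recovery of a probe's peak matters when binding is inferred from a drop in that probe's current. Such assays need a probe that the extracted film still hinders, often ferricyanide for thin anionic films. Here the signal comes from oxidizing paracetamol itself. Ferrocenedimethanol only monitors preparation, so ordinary calibration applies and no change of probe is needed.

First scan an extracted electrode in buffer to confirm that residual template gives no appreciable peak. Keep soaking time, stirring, rinsing, pH and scan settings the same for standards and samples, and use fresh films unless reuse has been validated. Subtract the blank and fit peak current against concentration over the linear range, i = a + mc. The sample concentration is (i − a)/m, multiplied by the dilution factor. Dilute further if the response approaches saturation.

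Compare the non-imprinted coating to assess nonspecific uptake, and test other oxidizable ingredients for overlapping peaks. Finally, check recovery from spiked syrup, and use standard additions if the matrix changes the slope.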